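The prick of a needle is enough to activate neurons in a mouse's amygdala. When researchers permanently tag cells responding to a painful injection, tagging too early also marks many cells in saline-injected controls, weakening the contrast. Waiting about five hours lets the handling response fade. In general, a control procedure that evokes the measured response obscures the treatment's share of it.

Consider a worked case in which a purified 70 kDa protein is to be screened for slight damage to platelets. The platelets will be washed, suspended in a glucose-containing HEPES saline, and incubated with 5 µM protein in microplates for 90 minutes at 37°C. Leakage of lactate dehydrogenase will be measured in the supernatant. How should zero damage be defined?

The cells must endure the assay conditions as well as the treatment, and any injury that this inflicts on the controls may be mistaken for the floor of the scale. Incubation in bare saline corresponds to the needle. Washed red cells can lyse under such conditions, whereas added protein can preserve them, probably by coating surfaces and protecting membranes. Platelets may behave similarly, in which case a buffer blank would make a mildly damaging protein appear safe. Waiting is no remedy here, because leaked enzyme accumulates.

The lesson from red cells is to set zero with a matched inert protein, and never to accept equality with buffer as proof of safety. Run 5 µM bovine serum albumin in the same saline beside test, buffer-only and detergent wells, and take a time-zero sample. Buffer reading above albumin would confirm the suspicion for platelets. Calculate damage as 100 × (test − albumin)/(detergent − albumin), and check any small excess against a second inert protein.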